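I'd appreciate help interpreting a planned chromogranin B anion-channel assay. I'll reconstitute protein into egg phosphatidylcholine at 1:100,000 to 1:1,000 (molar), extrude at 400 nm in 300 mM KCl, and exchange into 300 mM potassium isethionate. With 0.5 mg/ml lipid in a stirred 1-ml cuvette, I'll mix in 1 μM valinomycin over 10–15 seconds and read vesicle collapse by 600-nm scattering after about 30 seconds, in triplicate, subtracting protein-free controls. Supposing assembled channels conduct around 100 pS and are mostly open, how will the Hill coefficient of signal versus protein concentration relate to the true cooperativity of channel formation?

Valinomycin lets potassium follow chloride out of any vesicle with an open channel, and shrinkage stops once the KCl is spent. A 400-nm vesicle holds roughly six million chloride ions, while a 100-pS channel passes around ten million per second at modest driving force. Even if valinomycin limits the rate, one channel should empty a vesicle within seconds. By your reading, vesicles with one channel and with fifty will look alike.

The signal therefore counts vesicles containing at least one channel. With random incorporation, that fraction is 1 − exp(−m), where m is the mean number of channels per vesicle. Even when m is simply proportional to protein, this curve has a midpoint Hill slope of about 1.4. Concentration-dependent assembly would steepen it, variation in vesicle size would flatten it, and subtracting blanks corrects neither.

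Your Hill coefficient will describe vesicle occupancy and cannot be read as the true cooperativity or subunit number. Fit an occupancy model using measured vesicle sizes, or use stopped-flow initial rates, and determine stoichiometry independently.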